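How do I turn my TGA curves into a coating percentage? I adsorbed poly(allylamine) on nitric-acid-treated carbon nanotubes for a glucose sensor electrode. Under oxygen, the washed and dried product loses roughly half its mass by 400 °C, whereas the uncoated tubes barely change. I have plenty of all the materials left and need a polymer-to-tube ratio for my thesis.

Most people subtract the uncoated curve and call the difference polymer, but that can double or triple the answer. Polyamine-coated tubes seem to burn early, together with the coating, which your blank cannot reveal.

Send dry product, uncoated tubes and the same poly(allylamine) for CHN analysis. From their nitrogen mass percentages, calculate polymer fraction f = (N_product − N_uncoated)/(N_polymer − N_uncoated). Your ratio is f/(1 − f).

The evidence for early burning is indirect, so compare the two estimates. A blank-corrected loss far above f suggests that you were burning tubes too.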